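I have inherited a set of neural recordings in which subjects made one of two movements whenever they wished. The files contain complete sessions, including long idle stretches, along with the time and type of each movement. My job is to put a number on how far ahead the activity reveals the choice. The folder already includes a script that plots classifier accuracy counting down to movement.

My first concern is that the script knows a movement is coming, which no real forecaster would. It never sees promising activity that fades uneventfully. Even a wandering signal with no useful forecast can give a long countdown ramp, stretched out by its own slow relaxation.

I therefore need to sample by the clock. I will step evenly through all the waits, using only data preceding each step, and record the next choice and whether either movement or nothing follows within several horizons. Idle windows must keep their true share of the test set. My score will be baseline log loss minus log loss with the signal, on held-out blocks, separately for choice and timing. Sorting those windows by time left would bring the bias back.

The existing plot needs a null with the same memory, and scrambled labels cannot give me one. I will fit state transitions, simulate them, and trigger movements from choice-associated states through an independent, rate-matched gate. A matching ramp would undermine the onset, though real prediction could still appear in my forward scores.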